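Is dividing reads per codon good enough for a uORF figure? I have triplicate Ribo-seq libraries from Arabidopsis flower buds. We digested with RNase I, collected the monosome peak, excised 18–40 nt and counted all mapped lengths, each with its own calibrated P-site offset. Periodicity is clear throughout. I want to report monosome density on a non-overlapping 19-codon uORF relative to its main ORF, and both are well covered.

Yes. Divide each ORF's P-site count by its length in codons, then divide the uORF density by the main-ORF density. Do this for each replicate and report the spread along with your size window.

This calculation can mislead when a library comes from a narrow slice such as 27–36 nt. That excludes the roughly 21–25 nt fragments left by ribosomes whose A-site is vacant. Such fragments can be concentrated around initiation sites, and possibly at stops and in leaders, so a small uORF probably loses a larger share of its signal than a long ORF does. Support comes mainly from one lab, with mixed results from others, and splitting your reads by length would show whether the pattern holds in your buds.

However, you excised 18–40 nt and counted every length. Both footprint classes are already in your numerator and denominator, wherever they sit. There is no missing class to restore, and applying a correction would count it twice. Go ahead with the figure, labeled as relative monosome density.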